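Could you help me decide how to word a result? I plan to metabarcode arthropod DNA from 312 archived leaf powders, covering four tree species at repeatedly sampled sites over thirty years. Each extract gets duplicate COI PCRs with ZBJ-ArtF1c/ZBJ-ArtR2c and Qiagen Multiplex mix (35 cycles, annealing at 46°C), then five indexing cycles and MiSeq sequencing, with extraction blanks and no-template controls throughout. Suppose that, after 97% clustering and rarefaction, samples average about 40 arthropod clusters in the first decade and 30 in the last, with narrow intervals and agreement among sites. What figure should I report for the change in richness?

Going from 40 clusters to 30 is a 25% drop. If that proved misleading despite clean blanks and agreeing duplicates, I would look for something that changes detection in real samples without contaminating them.

My first thought is primer bias, since the ZBJ primers favour some groups, notably flies and moths, and duplicates share that preference. But the same primers and cycling apply to every decade. To manufacture this decline, the community would have to shift towards poorly amplified taxa, or towards a few strong amplifiers that crowd others out of the rarefied reads, enough to hide a quarter of the clusters. A caterpillar outbreak could do that at one site in one year, but it is much less likely across decade averages at sites that agree. I would treat the bias as defining which arthropods the result covers.

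I also wonder about storage, because blanks cannot reveal DNA decay. However, decay should remove detections mainly from the oldest powders, and those are the richest, so it would tend to understate the decline. Could damage instead create spurious clusters in old samples? It would need to add about ten per sample. On this roughly 157-base fragment, escaping a 97% cluster takes about five changes, so scattered damage should mostly be absorbed by clustering.

I would report the 25% decline, with its interval from an analysis that accounts for repeated sites and tree species. My wording would be: "Mean rarefied arthropod richness detected per leaf sample fell by about 25%, from 40 to 30 COI clusters (97% identity), between the first and last decades, consistently across sites." I would keep "per leaf sample", because these averages do not measure total regional richness or abundance.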